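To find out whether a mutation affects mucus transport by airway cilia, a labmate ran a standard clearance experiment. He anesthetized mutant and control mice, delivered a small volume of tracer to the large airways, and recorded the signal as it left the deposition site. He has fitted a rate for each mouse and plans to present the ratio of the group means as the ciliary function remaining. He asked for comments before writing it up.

His ratio describes total clearance, which includes mucus pushed along by expired air. Mice whose cilia cannot move at all may reach roughly 80% of the control rate simply by breathing under anesthesia, so a total defect could pass for a slight one. Deducting an immotile strain's rate would also mislead, because the two mechanisms do not sum: working cilia leave airflow little to add.

The remedy is to repeat the experiment in freshly euthanized animals, where normal transport mostly continues and cilia-independent transport all but vanishes. As soon as death from ketamine/xylazine overdose is confirmed, he should deposit tracer near the bifurcation and start a 15-minute recording within about 30 seconds. Bodies must lie flat at 37°C throughout. The figure to present is 100 × mutant slope/control slope, taken from approximately the first five minutes of percent cleared.

Support from other laboratories is uneven, which makes two local checks necessary. Controls should lose little speed after death, and an established immotile strain should essentially stop clearing. His original data can be reported separately as total clearance.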